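A formulation chemist would naturally assume that a steady average particle size means a stable drug suspension. From my reading, large needles can be growing all the while, probably as fine particles dissolve and feed them. Light scattering reports the prevailing small particles, so it takes microscopy to reveal the second population. One number can't describe two populations that behave differently.

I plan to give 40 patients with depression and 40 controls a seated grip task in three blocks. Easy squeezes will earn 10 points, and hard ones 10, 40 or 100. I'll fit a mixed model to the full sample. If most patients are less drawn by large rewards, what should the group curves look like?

My second population would be people who never pick easy. Unlike the needles, they will count fully in my average, and they can be around three times as prevalent in patients. Then I'd expect the patient curve to sit above the control curve at 10 points, with little gap at 100, even though most patients have a deficit there.

Not every lab sees this, so I need to look. Individual choice plots will be my microscope. I won't assume that participant intercepts take care of it. I'll tabulate always-hard responders by group and report contrasts at each reward both with and without them, choosing the primary analysis before testing begins.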